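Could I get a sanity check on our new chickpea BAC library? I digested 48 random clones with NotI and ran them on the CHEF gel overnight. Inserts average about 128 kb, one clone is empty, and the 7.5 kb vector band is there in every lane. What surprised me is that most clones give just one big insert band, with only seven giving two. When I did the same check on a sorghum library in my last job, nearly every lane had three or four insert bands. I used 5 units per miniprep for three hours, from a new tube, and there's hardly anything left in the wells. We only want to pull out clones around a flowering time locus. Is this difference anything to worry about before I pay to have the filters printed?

No, this is what a good chickpea library should look like, and I would go ahead with the filters. NotI recognises an eight-base site made entirely of G and C, so how often it cuts depends strongly on base composition. Sorghum and other grasses are relatively GC rich, and their inserts usually break into several pieces. Chickpea, like most dicots, is AT rich, so most inserts have no internal site and come out as one band.

Your gel also argues against incomplete digestion. The vector band in every lane shows that the enzyme cut on both sides of the insert, and little DNA has stayed in the wells. An average of 128 kb with one empty clone in 48 is a good result.

The number to check before paying is coverage. Taking the genome as about 740 Mb, you need roughly 5,900 clones per genome equivalent, allowing for empties. Five equivalents, or about 30,000 clones, gives a theoretical 99% chance of recovering a given sequence. I would print eight to ten if you have them, since cloning is never quite random and you will want overlapping clones across the locus. If you haven't measured organellar contamination, a chloroplast probe on one filter will tell you how much to discount.

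For screening, use two or three single-copy probes from the gene or its closest flanking markers, and BLAST them against the chickpea reference first to avoid repeats. You can pool them for the first hybridisation and sort out the positives by PCR on single colonies. Expect about as many hits per probe as you have genome equivalents. End sequencing those clones will place them on the reference and show which ones span your region. If this is the only locus you will ever want, PCR screening of plate, row and column pools may be cheaper than filters.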